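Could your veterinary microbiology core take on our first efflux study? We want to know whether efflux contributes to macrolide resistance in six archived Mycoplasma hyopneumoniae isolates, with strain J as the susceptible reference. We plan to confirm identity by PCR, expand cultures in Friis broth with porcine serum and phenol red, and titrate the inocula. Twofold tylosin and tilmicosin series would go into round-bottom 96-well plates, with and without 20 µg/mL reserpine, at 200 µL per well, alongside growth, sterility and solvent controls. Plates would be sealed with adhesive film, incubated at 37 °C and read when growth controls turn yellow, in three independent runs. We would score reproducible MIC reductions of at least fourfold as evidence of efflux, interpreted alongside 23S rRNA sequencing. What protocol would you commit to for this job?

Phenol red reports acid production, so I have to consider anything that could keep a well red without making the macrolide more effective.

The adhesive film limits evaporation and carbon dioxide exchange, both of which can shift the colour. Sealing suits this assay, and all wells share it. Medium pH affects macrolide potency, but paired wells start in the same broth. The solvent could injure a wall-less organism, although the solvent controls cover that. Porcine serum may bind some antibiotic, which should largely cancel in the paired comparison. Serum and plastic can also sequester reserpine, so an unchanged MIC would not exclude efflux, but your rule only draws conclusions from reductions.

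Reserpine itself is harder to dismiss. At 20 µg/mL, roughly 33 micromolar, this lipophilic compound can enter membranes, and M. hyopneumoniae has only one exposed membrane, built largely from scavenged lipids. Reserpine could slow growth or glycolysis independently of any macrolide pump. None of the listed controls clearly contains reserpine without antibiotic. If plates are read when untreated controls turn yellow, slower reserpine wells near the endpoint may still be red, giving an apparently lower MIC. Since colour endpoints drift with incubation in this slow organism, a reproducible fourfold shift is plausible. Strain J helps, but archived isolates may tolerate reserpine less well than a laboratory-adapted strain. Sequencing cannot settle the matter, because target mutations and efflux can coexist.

Is 20 µg/mL actually enough to cause that lag? Membrane chemistry cannot tell me, but experimental results with M. hyopneumoniae indicate that this dose inhibits growth without any antibiotic present. In the few strains characterised, 5 µg/mL leaves growth unchanged and can still lower macrolide MICs sharply. I would not assume that 10 µg/mL is safe.

With the plan unchanged, your controls would turn yellow on time while the reserpine rows would probably stay red down to lower macrolide concentrations. You might see this with both drugs, in several isolates and in all three runs, and read that consistency as widespread efflux. In an isolate with a 23S mutation, it would look like a second resistance mechanism. Yet an unknown share of each shift would simply be slower growth.

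I would commit to your protocol at 5 µg/mL reserpine, with reserpine-only wells for every isolate and strain J. These must change colour in step with the matched solvent wells before a fourfold reduction counts, and any strain that lags needs a lower dose.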